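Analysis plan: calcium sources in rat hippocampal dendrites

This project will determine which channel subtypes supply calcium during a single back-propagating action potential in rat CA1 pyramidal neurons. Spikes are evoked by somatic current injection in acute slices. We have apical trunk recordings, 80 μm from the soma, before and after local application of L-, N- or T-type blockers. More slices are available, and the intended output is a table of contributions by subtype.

First, we will measure the spike at the imaging site under every blocker. The estimate 1 − drug/control gives a channel's share only if that spike holds steady, which somatic recordings cannot establish. In mouse layer-5 proximal apical dendrites, ML218 plus NNC 55-0396 lowers the spike, probably exaggerating T-type influx. N-type block there removes BK potassium channel activation, broadening the spike and raising calcium. The evidence is limited and laboratories disagree, so we must establish both direction and size in CA1.

Voltage will be imaged in about 8–10 cells per blocker, with drug delivery matching the calcium experiments. We will load JPW1114 for 30 minutes, repatch without dye, acquire at 20 kHz, correct bleaching, and average about four trials. Millivolt calibration is unnecessary.

Second, we will compare heights, align peaks, and subtract control from drug traces. Differences at 0–0.5, 0.5–1 and 1–2.5 ms after the peak will be tested against prestimulus noise.

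Third, we will record calcium with 2 mM Cal-520FF at 20 kHz, fit ΔF/F with a product of sigmoids, and differentiate the fit to time the current. Widening in the first window, before that current peaks, will suggest tight BK coupling.

Fourth, any early widening or calcium increase will prompt a repeat with 1 μM iberiotoxin applied beforehand to block BK. We will compare 1 − (signal with both)/(signal with iberiotoxin) with the blocker's effect alone. A reversed sign will support coupling, while similar reductions will suggest little BK distortion. This estimate applies to the broadened spike.

Fifth, if a drug shrinks the spike, we will report both effects, mark the share unresolved, and try a chemically unrelated blocker.

The table will list approximate shares only for selective blockers that preserve the local spike. Entries lacking voltage data will remain unranked and be labelled as drug-sensitive fractions that may include spike changes.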